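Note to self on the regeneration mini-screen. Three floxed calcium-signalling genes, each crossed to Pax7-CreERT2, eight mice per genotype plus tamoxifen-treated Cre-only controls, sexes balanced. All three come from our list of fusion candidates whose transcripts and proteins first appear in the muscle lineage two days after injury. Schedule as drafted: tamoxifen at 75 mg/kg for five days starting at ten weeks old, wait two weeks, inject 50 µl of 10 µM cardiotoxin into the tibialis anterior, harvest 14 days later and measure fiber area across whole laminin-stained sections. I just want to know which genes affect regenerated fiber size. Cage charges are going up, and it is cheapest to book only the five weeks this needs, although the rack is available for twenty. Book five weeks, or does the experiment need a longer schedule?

Five days of tamoxifen, fourteen of waiting and fourteen of regeneration total 33 days, so the draft fits. The strongest reason to extend it would be protein outlasting the deleted gene. Quiescent satellite cells rarely divide, and a stable protein made before tamoxifen could carry them through regeneration and produce a convincing false negative. Here, however, both transcripts and proteins first appear two days after injury, about sixteen days after the last dose. There is no existing pool to decay, so a longer wait would deplete nothing.

Residual tamoxifen and the Cre allele can each affect regeneration, but two weeks is a customary washout and the treated Cre-only controls share both. Ten-week-old mice are also past the main period of postnatal myonuclear addition. A later harvest would distinguish a lasting deficit from a delay, but that is a follow-up question for any hits. By day 14, most fusion has occurred and regenerated fibers are readily measured, while waiting could let a real difference narrow.

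A negative result would still depend on the gene actually having been deleted. Floxed alleles recombine with different efficiencies, and cells that escape can contribute enough to make the muscle look normal. Nothing stated suggests that these alleles recombine poorly, and extra cage time would not help if they did. It is enough to sort satellite cells from uninjured muscles of a few mice per line at the scheduled harvest and compare the remaining intact allele with Cre-only controls by quantitative PCR before calling any gene negative.

Book the five weeks and keep the schedule as drafted. Confidence is high that a longer booking is unnecessary for identifying which genes affect regenerated fiber size at day 14.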